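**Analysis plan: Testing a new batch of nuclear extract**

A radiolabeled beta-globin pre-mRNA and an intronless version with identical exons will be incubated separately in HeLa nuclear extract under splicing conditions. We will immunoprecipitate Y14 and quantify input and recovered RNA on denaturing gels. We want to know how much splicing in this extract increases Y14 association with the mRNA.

A hasty ratio can understate binding when a cellular intronless mRNA is taken as background, since exon junction proteins can bind such RNAs weakly. This in vitro assay asks only what splicing adds, so the intronless substrate is the correct baseline.

We will divide each recovered mRNA band by its corresponding input band, correct for loading, and report the spliced-to-intronless ratio as preference for spliced RNA. Reports of intronless binding vary, so any separate claim that this substrate is unbound would need checking with a control antibody and depletion.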